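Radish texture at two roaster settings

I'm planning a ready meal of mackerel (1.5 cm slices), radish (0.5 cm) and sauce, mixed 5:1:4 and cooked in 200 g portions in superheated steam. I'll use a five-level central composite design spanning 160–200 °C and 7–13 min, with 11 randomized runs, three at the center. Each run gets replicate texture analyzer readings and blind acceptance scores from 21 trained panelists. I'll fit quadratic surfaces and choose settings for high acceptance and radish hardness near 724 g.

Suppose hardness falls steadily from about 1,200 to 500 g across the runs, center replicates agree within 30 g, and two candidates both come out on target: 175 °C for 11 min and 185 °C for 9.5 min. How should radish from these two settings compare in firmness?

The radish should be about equally firm at both settings, close to 724 g, with any difference probably no more than a few tens of grams.

Radish softens as heat breaks down the pectin holding its cells together, and the effect accumulates over the cook. Hotter steam warms the portion faster, so 185 °C for 9.5 min can deliver the same softening as 175 °C for 11 min. Slice thickness, portion size and the proportion of sauce are the same in both cases. Your candidates are simply two points on one hardness contour.

Could a quadratic fitted to only 11 runs be wrong enough to hide a real difference? Six coefficients leave five residual degrees of freedom, which would be thin support for an abrupt response or a prediction at the edge of the design. Here, though, hardness falls steadily, which a quadratic describes well, and both candidates lie within 5 °C and one minute of the center, where you have three runs. Those replicates agree within 30 g, only about 4% of the 700 g range. Because the candidates are close together, they will also share much of any fitting error, leaving little to separate them.

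You can treat the two as equivalent in firmness and choose on acceptance scores. If those also tie, 185 °C saves a minute and a half per batch.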